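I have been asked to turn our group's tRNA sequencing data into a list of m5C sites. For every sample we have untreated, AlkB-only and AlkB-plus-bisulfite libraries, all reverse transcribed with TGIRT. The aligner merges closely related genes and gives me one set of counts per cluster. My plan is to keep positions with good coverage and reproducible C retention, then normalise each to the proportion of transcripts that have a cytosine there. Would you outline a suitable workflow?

Your normalisation assumes that transcripts lacking cytosine never read as C, and that needs testing first. TGIRT often misreads certain modified uridines as C, notably acp3U at 20, 20a and 20b, and AlkB leaves that modification intact. The error is reproducible at any coverage, so it would pass both filters and then grow when normalised.

1. Keep the three libraries separate, and make sure each set came from the same RNA.
2. For every candidate, tabulate the encoded base in all expressed members. Flag positions with both C and T. Those with only C are free of this problem.
3. At flagged positions, identify each read's source from other distinguishing bases. Using the candidate base would label misread uridines as cytosines. Take f, the proportion of C-encoding transcripts, from the AlkB-only data.
4. Measure e, how often U-encoding transcripts show C without bisulfite, in your own libraries. Compare untreated and AlkB-only reads. Persistent mismatches at U point to acp3U, while mismatches at C that disappear point to m3C, and a cluster may have both. For unresolvable members, examine U-only clusters at the same position.
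5. Apply retention ≈ f·m + (1−f)·e, with m being the fraction of encoded cytosines that resist conversion. The term (1−f)·e is what you expect with no m5C at all. Require retention clearly above it, or retention in reads independently traced to C-encoding genes. Divide by f alone only if e is negligible.
6. Review the survivors against known sites, including 34, 38, 48–50 and 72. Distrust stretches of retained C elsewhere in stems, which suggest poor conversion, and 5′ signals, which can result from trimming leading Ts.

Leave any mixed position 20 that fails off your list, noting that a misread modified uridine is the likeliest source. Write "probably acp3U", since sequencing alone cannot establish its identity.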